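If deleting a bacterial protein leaves the macrophage IL-1β response unchanged, the natural inference is that the protein is irrelevant. However, the mutant may be ingested in greater numbers, probably offsetting a weaker stimulus from each bacterium. A readout with two contributors cannot be credited to just one of them.

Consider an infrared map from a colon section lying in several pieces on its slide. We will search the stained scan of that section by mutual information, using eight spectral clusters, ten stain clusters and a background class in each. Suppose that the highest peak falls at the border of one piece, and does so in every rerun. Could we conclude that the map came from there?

The peak wins a contest among windows of unlike composition, and if composition adds to the score, winning need not mean matching. Mutual information is the cytokine reading, true correspondence the potency per bacterium, and an admixture of glass the extra uptake.

Because the score is blind to the meaning of labels, it accepts a tissue cluster over glass as agreement, even with background classed separately. True matches can be weak enough to lose to such windows. The border peak therefore proves little, and accepting it could make deep tissue pass for margin. Reruns merely repeat the bias.

To decide, identify background in both images, using uncorrected absorbance for the map. Let b be the fraction of pixels empty in both, and m the fraction empty in only one. Search again with restricted mutual information:

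RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Use α = 0.25, and omit the last term when b = 0. Tissue–background pairs now carry a soft penalty, while any tissue cluster may still match any other. Accept the border position only if it still wins, has small m, aligns the glands, and persists for α between 0.2 and 0.4.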